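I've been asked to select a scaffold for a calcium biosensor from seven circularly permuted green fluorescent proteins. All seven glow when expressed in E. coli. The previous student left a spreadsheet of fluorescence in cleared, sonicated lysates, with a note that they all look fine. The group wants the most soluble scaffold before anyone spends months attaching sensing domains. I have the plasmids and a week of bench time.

The spreadsheet can't settle this. A scaffold could form its chromophore and still clump together, and the sonicator could have spread those clumps through the cleared lysate. I'll mark the old entries as showing recovery only. What I need is the fraction that comes out in mild detergent, with no sonication at all.

First I'll grow replicates of all seven at one temperature, allow equal maturation time, and freeze them identically. I'll include mEGFP as a soluble reference, empty vector for background, and a known aggregator if we have one.

I'll weigh the wet pellets, add 4 mL of B-PER per gram, and vortex lightly until smooth, keeping bubbles out. They then rock at room temperature for 15 minutes. If stickiness calls for nuclease, every tube gets it. After putting aside some whole lysate, I'll centrifuge at more than 20,000 × g for 10 minutes, draw off the liquid, and make each pellet up to that same volume in B-PER.

With samples diluted into the reader's linear range and background removed, efficiency is S/(S + P), where S is the supernatant signal and P the pellet signal. Their sum should roughly equal the whole lysate. I won't separate scaffolds that differ by less than the replicates do.

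Cells that never opened would resemble aggregates, so a bright mEGFP pellet means repeating with a freeze-thaw for all samples. Misfolded protein may be invisible, so the fractions also go on SDS-PAGE.

This approach rests on practitioners' observations, and other groups have had mixed outcomes. I'll test it by dividing a few cultures between detergent and sonication. If mEGFP comes out fully either way but a scaffold needs sonication, I'll suspect that it aggregates.

High extraction won't establish that the winner is a monomer. The best two go on to size exclusion, preferably with light scattering, and then to the organized smooth endoplasmic reticulum assay and trial fusions in mammalian cells.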